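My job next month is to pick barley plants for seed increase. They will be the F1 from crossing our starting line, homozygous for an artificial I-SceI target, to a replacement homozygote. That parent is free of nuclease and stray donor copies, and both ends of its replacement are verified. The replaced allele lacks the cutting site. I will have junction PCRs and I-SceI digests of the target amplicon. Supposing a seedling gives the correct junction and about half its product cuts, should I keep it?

I would distrust that pattern in a primary transformant made with I-SceI and a donor sharing the target's promoter. Such barley plants usually fail to transmit targeting, with the junction either lying elsewhere or going uninherited, and I would put digestion-resistant plants ahead of them.

These seedlings come from a cross, though. Each true hybrid receives one verified replacement and one original allele at fertilization. There is no loose donor to supply a misleading junction and no nuclease to alter the locus afterwards. Half cutting is just what I should see in a real heterozygote.

I only need routine genotyping. I will run DNA from both parents beside the seedlings, checking that the starting-line amplicon cuts completely and the replacement amplicon stays whole. A seedling that matches its mother alone is probably an accidental self, and I will drop it. Selfing the hybrids should give about a quarter replacement homozygotes.

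I will keep the half-cut, junction-positive seedlings and grow them on for seed.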